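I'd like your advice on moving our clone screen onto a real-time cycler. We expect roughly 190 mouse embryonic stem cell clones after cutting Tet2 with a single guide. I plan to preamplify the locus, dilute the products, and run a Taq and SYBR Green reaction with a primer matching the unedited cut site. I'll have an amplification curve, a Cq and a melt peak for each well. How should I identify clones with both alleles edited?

First find conditions under which a known small-indel mutant stays flat while 1% wild type still comes up. At 1.5 mM MgCl₂, Taq can amplify small indels from your wild-type primer. Their products can look just like wild type by fluorescence and melting, so you would throw away good clones.

1. Preamplify 400–500 bp around the cut at standard magnesium. Confirm each product so that a failed reaction cannot pass as a mutant.

2. Use a 20-base inner primer along the protospacer, ending immediately before the PAM or on its first base.

3. Prepare control products from parental cells, a sequenced mutant carrying only a one-base indel near the cut, and a 1:99 mixture of the two.

4. Run these across an annealing gradient in your usual mix. Include Tm +4 °C, which is often best for qPCR on human targets.

5. In parallel, titrate MgCl₂ through 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM. At mouse loci, 0.8–1.0 mM suppresses most indels near the cut, while 0.75 mM can silence wild type itself. Temperature alone may suffice, but outcomes are not uniform between labs, which is why you should run both series.

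6. Assemble the titration yourself, since commercial qPCR mixes generally contain magnesium already. Per 25 µl, use 10 mM Tris pH 8.3, 50 mM KCl, 200 µM dNTPs, 0.2–0.5 U Taq and 0.5–1 ng product, plus your dye. Keep dNTPs fixed because they bind magnesium. Run 40–45 cycles, annealing near or above the Tm.

7. Repeat the most promising condition. If none separates the mutant from the mixture, shift the primer or genotype by sequencing.

Once the separation reproduces, screen the clones with all three controls on each plate. Sequence those whose curves stay flat, since in-frame alleles may still function, and expand the ones with two frameshifted copies.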